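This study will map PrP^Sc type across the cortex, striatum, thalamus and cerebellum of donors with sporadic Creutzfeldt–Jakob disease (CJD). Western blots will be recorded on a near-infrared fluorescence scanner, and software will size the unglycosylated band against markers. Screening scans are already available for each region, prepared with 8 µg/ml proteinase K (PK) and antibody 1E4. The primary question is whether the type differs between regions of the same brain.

At 5–10 µg/ml PK, 1E4 can show a 19 kDa band from type 1 PrP^Sc or protease-sensitive abnormal PrP, just as it does from type 2. Insufficient digestion can thus lower the apparent size by about 2 kDa and mimic a regional difference. Precise digital sizing offers no protection, because the band really is at that position. Screening scans will therefore be tabulated by size, antibody and digestion conditions as untyped. Classification will rest on bands persisting above 25 µg/ml.

**Digestion.** Each regional homogenate will be divided equally and exposed to 0, 5, 10, 25, 50 and 100 µg/ml PK at 37 °C for one hour.

**References.** Every batch will carry type 1, type 2 and non-CJD tissue through all doses. Duplicate membranes will receive 1E4 and 3F4.

**Eligible lanes.** A dose qualifies only when the type 1 reference measures 21 kDa, the type 2 reference measures 19 kDa and the non-CJD lane is empty. We expect this from 50 µg/ml, but will verify it per batch because tissue load, buffer and enzyme activity may matter.

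**Classification.** A region will count as type 2 if 19 kDa persists in eligible lanes and appears with 3F4. It will count as type 1 if 21 kDa prevails there, whatever the screen showed. Possible mixtures require both bands to persist.

**Other patterns.** Regions that lose signal around 25 µg/ml and are negative with 3F4 will remain untyped. They will be examined for PK-sensitive PrP^Sc by immunohistochemistry and thermolysin histoblotting beside non-CJD tissue. A five-step 1E4 ladder will prompt review for variably protease-sensitive prionopathy.

**Limitations.** Evidence for the low-dose shift is sparse and comes from a single laboratory. We will assume no particular error rate and will use our type 1 reference series to see whether it occurs on this platform.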